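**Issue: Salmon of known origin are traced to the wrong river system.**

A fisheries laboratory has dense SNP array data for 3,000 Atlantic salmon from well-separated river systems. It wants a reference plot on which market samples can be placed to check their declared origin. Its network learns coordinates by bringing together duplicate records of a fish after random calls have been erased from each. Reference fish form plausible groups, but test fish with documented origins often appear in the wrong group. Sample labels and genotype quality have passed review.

**Explanation:** Erasing calls is a weak way to build training pairs. It can yield about four times the assignment error of unflagged allele flipping, and erasing more is unlikely to help. One untested explanation is that exact remaining calls let the network recognize individual fish instead of their ancestry.

**Procedure:** The second step matters most.

1. Reserve test fish. For every training view in every batch, draw independent flipping and masking rates uniformly from 0 to 0.99.
2. Flip each marker with the drawn probability. Genotypes 0 and 2 become 1, while 1 becomes 0 or 2 with equal chance. Do not mark the changes or reduce them to realistic error rates.
3. Apply masking next, and one-hot encode 0, 1, 2 and missing.
4. Use two convolutional and three dense layers, ending in three coordinates normalized to unit length.
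5. Take two views of one fish as anchor a and positive p, with other fish as negatives. For each negative n, subtract (a+p+2n)/4 from all three vectors, then divide them by the largest resulting length.
6. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), where the sum runs over negatives.
7. Pass unaltered reference and new genotypes through the trained encoder, and display the sphere with an equal-area projection.

**Checks:** Try all nine combinations of flipping and masking maxima of 0, 0.5 and 0.99 over several seeds. Classify reserved fish by their three nearest training neighbors, treating differences near one point as inconclusive. Also divide the reserved fish into groups, hide a shared 20% of markers within each group, and confirm that they do not cluster by what is missing.

**Limits:** Support for this recipe is narrow, and the advantage may change with subtle structure, sparse panels, other architectures or larger embeddings. Flipping may be unsuitable for studying individual marker effects. For fine local classification of complete genotypes, t-SNE may do better.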